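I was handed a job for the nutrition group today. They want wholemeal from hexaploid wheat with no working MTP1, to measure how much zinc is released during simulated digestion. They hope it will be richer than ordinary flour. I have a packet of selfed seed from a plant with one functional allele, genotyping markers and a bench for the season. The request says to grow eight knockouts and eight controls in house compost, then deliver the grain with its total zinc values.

A rushed attempt would end with me reporting that this genotype cannot make grain, when the trouble would be the compost. With no MTP1, the nodes let surplus zinc through to the flowers and both sexes fail. Borrowed pollen would not save me, and soil with half the zinc would still give no selfed seed.

First I need the plants. Knockouts may be only a few percent of this packet, so eight means genotyping at least 240 seedlings, early. I will maintain some single-allele plants in compost, where they stay fertile.

The crucial job is removing the zinc supply. I will wash the seedlings' roots bare, controls included, and set them in sand and perlite mixed equally by volume. Three times a week until maturity, they get a solution with just 0.005 µM ZnSO₄. My major salts are 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄ and 0.5 mM KH₂PO₄. I also need 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂ and 0.1 µM Na₂MoO₄, all held at pH 5.8 with 2.5 mM MES.

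Shortly before anthesis I will look for anthers near 4 mm and pollen that blackens in iodine. Alexander stain could fool me by colouring dead, partly filled pollen red. If fertility looks poor, I will assay anther zinc before touching the recipe, reading roughly 90 mg/kg as ordinary and upwards of 230 as toxic. The rescue has little replication and comes from one cultivar, so seed set against the siblings is my real test.

I must warn the nutritionists that this grain will be low in zinc, around 15 mg/kg. For richer flour, I will suggest partial mutants keeping only A-genome function or one B-genome allele. Those may approach double the control level, but only when given extra zinc.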